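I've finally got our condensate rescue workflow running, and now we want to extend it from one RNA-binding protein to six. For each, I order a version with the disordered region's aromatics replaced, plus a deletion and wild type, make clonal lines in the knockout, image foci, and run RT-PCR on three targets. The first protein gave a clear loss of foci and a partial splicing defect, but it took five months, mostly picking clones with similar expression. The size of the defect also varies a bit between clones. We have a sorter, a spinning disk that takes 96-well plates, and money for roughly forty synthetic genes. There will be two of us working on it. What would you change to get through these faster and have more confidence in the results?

Replace clones with sorted pools, which saves months and averages out clonal variation.

1. Put tagged constructs into one doxycycline-inducible lentiviral vector, transduce each knockout below about 30% positive, and sort matching, near-endogenous expression.
2. Make three independent pools per construct, with empty-vector and parental controls.
3. Image in 96-well plates, comparing foci at matched nuclear intensity, and run RT-PCR from duplicate plates.
4. Split your aromatic mutant in two, changing the commonest type to serine in one and the rarer types in the other, sparing known binding motifs. Aromatics can support splicing independently of condensation, so your first defect is ambiguous. Normal splicing without foci argues that visible foci are dispensable.
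5. With wild type and deletion, that takes 24 genes. Reserve the rest for wider substitutions where foci persist and unrelated condensing regions fused to the deletions. Restoring both foci and splicing is your strongest evidence for a requirement.

Pilot this on the first protein while your colleague prepares any missing knockouts, then run the others in parallel. For the best hits, confirm that the mutants still bind RNA.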